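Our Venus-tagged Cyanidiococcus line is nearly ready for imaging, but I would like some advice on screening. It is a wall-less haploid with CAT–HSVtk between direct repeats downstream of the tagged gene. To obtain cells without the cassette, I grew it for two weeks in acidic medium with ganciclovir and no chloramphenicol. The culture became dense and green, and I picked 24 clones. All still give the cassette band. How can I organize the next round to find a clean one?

Change the drug before you pick more clones. That dense culture probably consists almost entirely of the starting strain. Although ganciclovir is the usual HSVtk substrate and is effective in Galdieria, it barely holds back CAT–HSVtk Cyanidiococcus. It therefore gives little enrichment for the occasional cell whose repeats have recombined.

The compound you need is floxuridine, also sold as 5-fluoro-2′-deoxyuridine or 5-FdU. Do not confuse it with 5-fluorouracil or 5-fluoroorotic acid. The kinase turns it into 5-FdUMP, a thymidylate synthase inhibitor, so retaining the cassette becomes lethal.

First, inoculate the tagged line into chloramphenicol-free acidic liquid medium with 5-FdU at 10 µg/mL (roughly 41 µM). Prepare an untreated flask too, and a matching pair for wild type. These controls tell you whether death depends on both the drug and the cassette. Because the conditions rest on a single haploid background, bracket the dose with 5 and 20 µg/mL if your strain or medium is new to this treatment.

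Next, look at the cells after a week. You want a concentration that leaves wild type alive and kills most of the tagged population. Slower growth alone is insufficient. If that is all you get across the range, test a different HSVtk substrate before redesigning the construct.

Then wait. This time a successful flask will look like a failure, and you should keep incubating it. Expect growth to return around three weeks after inoculation.

Finally, isolate clones from that regrowth. Amplify across the locus to show that it has shortened as expected, and use primers within the cassette to show that it is absent. Test a portion of each clone in chloramphenicol as well. Keep only those that are sensitive again, since an inactivating HSVtk mutation can also produce a survivor.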